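Can a signal vanish while most of its supposed source remains? Cell biologists use the binding of antithrombin to report a particular sulfate modification on cell-surface sugars. Deleting one enzyme can abolish binding yet leave most of that modification in place, because antithrombin recognises it only in certain surroundings. In general, a selective probe measures the subset that it can bind.

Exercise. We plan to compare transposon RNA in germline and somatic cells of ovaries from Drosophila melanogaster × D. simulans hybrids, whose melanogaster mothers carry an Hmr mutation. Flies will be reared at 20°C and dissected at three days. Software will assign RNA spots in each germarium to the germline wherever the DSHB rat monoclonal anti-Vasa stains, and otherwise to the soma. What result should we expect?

Solution. One probe defines a whole category here, so anything carrying an unrecognised variant will be filed elsewhere. The monoclonal stands where antithrombin did, and simulans Vasa is the material left unseen. Expect too little RNA to be credited to the germline, and a false impression that transposons are active in the soma.

The reason has to be known, as it cannot be deduced: the antibody binds only melanogaster Vasa, while these hybrids show only simulans Vasa from the germarium through stage 3. Germaria full of germ cells may therefore register none. Draw the germline boundary with an antibody verified on germaria of each parental species, and identify somatic cells positively with Traffic jam.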